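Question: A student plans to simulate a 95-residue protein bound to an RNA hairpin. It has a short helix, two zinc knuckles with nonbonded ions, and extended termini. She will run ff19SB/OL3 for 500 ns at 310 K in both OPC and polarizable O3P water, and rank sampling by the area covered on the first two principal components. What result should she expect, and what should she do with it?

Model answer: Her score rewards any large movement, and she is altering just one side of a balance of forces. When a solvent model competes too well for a solute's internal contacts, the structure loosens, and a measure of spread cannot distinguish that from useful exploration.

O3P may well cover more area. With ff19SB/OL3 it can disorganize the protein within hundreds of nanoseconds, probably because protein-water and protein-protein interactions are mismatched. Her termini and unrestrained zinc sites are likely starting points. She could therefore award first place to the run that does most damage, while the hairpin looks reassuringly normal.

Before calling the motion better sampling, she should see whether the component loadings sit on unraveling termini, check zinc-ligand distances, and calculate protein RMSD apart from RNA RMSD. Production should use fixed-charge water, with the zinc bonded or restrained, since it can escape even in OPC.

Nor is OPC an assured reference. A complex can be intact in it at 500 ns, but interfaces and intricate RNA folds can fail over microseconds, although the interface evidence is thin. She should add ff14SB/OL3 in SPC/E, run about four replicas per setup, and track interface contacts and any RNA tertiary contacts from beginning to end.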